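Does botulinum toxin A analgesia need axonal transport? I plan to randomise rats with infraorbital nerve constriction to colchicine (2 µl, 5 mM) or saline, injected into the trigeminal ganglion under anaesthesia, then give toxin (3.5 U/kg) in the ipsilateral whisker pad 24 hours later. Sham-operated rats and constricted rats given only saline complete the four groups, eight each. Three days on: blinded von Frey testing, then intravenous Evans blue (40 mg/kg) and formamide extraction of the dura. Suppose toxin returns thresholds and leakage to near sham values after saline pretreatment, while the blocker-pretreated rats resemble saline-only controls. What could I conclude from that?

Colchicine is classically applied to an otherwise intact nerve, where it stops microtubule-dependent transport while largely sparing conduction. Using it here assumes that an injured trigeminal pathway tolerates it equally well. The dose is 10 nmol, or about 4 µg, which is small systemically but concentrated within the ganglion. Since no group receives colchicine without toxin, colchicine might cause pain and leakage of its own, concealing a toxin effect that is still present.

For that to explain the result, it would have to offset nearly all the benefit on two different measures. Thresholds near the floor could hide added sensitivity, but leakage should have room to rise. Moreover, blocking transport tends to reduce neuropeptide delivery to terminals, which would lessen neurogenic leakage, and serious neuronal damage would tend to cause numbness. Masking is therefore the less likely reading, while needle injury is covered by the saline pretreatment.

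Evans blue extraction is easiest in bulky tissues, where escaped albumin-bound dye outweighs trapped blood. Rat dura weighs only milligrams and contains venous sinuses, so it needs thorough saline perfusion and normalisation to tissue weight. However, residual blood would mainly add background across groups, and a clear separation of sham from constricted rats would show that the assay has enough range.

The result would support the conclusion that the toxin's suppression of both allodynia and dural leakage requires a colchicine-sensitive process in the trigeminal pathway, most plausibly axonal transport. A purely local action in the whisker pad would explain it poorly. It would not establish whether the toxin finally acts in the ganglion, brainstem or dural terminals, or prove that the toxin itself is the essential cargo. A constricted group given colchicine alone would tighten the inference, and staining for cleaved SNAP-25 would help locate the action.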